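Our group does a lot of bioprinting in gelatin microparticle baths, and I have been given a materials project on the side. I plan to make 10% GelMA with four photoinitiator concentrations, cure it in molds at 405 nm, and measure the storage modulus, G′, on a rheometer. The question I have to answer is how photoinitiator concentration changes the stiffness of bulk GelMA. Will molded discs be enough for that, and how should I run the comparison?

Data like these come from curing a solution into a network, gently twisting the resulting disc, and recording how strongly it resists. The reading belongs to that formulation as it was shaped and cured.

This becomes a problem when a cast value is used to describe something printed into a gelatin microparticle bath. Such prints can be more than ten times softer than castings of the same ink and swell about twice as much, so they need their own measurements. Your question, though, is about bulk GelMA, and a casting measures that directly. Molded discs are the right samples.

1. Prepare one GelMA stock from a single lot and split it four ways. Add the photoinitiator and adjust the volumes so that every solution ends at 10% GelMA.
2. Fill molds of equal depth and cure them at the same temperature, lamp distance and exposure time. Otherwise, differences in light dose will be mixed up with the effect of the photoinitiator.
3. Rinse all the gels alike and hold them in the same liquid at 37 °C for the same time, so that they share a swelling history.
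4. Punch out 8 mm discs and load them between sandpaper-faced parallel plates, which limit slipping.
5. Measure G′ with fixed settings. A temperature of 37 °C, 1% strain and 0.1 rad/s is a workable choice.
6. Repeat with about three independently prepared stocks, averaging the discs for each concentration within each stock.
7. Plot G′ against photoinitiator concentration, show the spread between stocks, and state the thickness and light exposure.

Printing the samples would bring in extrusion and different curing surroundings, neither of which you are asking about. Cast all four formulations and report the values as measured, as the moduli of cast GelMA.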